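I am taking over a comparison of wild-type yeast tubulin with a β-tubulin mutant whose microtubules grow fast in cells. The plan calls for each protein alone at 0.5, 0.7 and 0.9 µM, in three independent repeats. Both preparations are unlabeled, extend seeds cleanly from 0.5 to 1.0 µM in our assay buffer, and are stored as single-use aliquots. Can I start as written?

A possibly more active variant is being tested at the reference's settings, which gives me pause. Greater readiness to assemble can move the usable range downward, so that normal loadings produce polymer in solution and no readable growth. That would send me to a dilution series, with a blend in reserve.

But it requires my concentrations to lie outside the mutant's window, and all three fall where this preparation extends seeds cleanly in this buffer. Speed in cells doesn't override that. I'll run both proteins pure as planned, fit rate against concentration, and compare the slopes and the rates at each matched concentration.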